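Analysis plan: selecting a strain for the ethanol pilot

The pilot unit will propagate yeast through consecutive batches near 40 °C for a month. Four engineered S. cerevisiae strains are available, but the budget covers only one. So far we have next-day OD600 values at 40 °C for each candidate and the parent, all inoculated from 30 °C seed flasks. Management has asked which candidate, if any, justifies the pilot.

The usual approach would rank candidates on the existing values, but heat tolerance may not show during the first day or two after a temperature shift. That ranking could eliminate the strain best suited to a month of hot operation. Selection will therefore rest on stabilised growth.

Five colonies of every strain, including the parent, will found separate YPD cultures at 40 ± 0.5 °C. Each will be measured and diluted to OD600 0.1 every 24 hours for seven passages. No candidate will be dropped for an early tie. Because the delay is poorly characterised and may differ between constructs, we will plot all passages and prolong the series while any strain is trending.

Each lineage's score will be its average 24-hour density across the final three passages. Candidates will be compared with the parent by two-sided Welch's t-tests, adjusted for four comparisons. We will nominate the strain with the largest advantage that persists across passages and lineages, subject to a separate ethanol yield check. Should the process change to single hot batches from cool seed, this ranking will not apply.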